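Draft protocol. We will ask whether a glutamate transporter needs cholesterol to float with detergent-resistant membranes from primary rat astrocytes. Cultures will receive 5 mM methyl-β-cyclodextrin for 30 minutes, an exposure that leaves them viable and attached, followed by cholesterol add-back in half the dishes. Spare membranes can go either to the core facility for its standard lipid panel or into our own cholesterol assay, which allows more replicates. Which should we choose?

Comments. Toxicity is the usual objection, but these cultures tolerate the exposure. More troubling is that one reagent's effect will be equated with one cause. If it also reaches a related contributor, both are counted under a single name. Ferrostatin-1, which blocks an oxidative form of cell death, can lower prostaglandin release even from healthy cells, and so exaggerate how much release depends on that death pathway.

Your transporter may rely on neighbouring lipids as well as cholesterol, and extracting them would overstate cholesterol's role. In neuroblastoma cells, gentle cyclodextrin treatment can displace a protein and reduce phosphatidylcholine and sphingolipid shares while bulk cholesterol seems steady. Add-back can nevertheless work, possibly by substituting for the missing lipids. Laboratories disagree, and for astrocytes this is only a suspicion, but more cholesterol replicates or rescues cannot settle it.

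1. Choose the panel, making sure it covers cholesterol, phosphatidylcholine and sphingolipids.
2. Submit vehicle, treated, add-back and time-matched recovery membranes from three independent cultures.
3. Request amounts per milligram of protein, since losing one class inflates the others' percentages.
4. If other lipids fall, withhold the cholesterol claim until reducing its synthesis produces the same shift.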